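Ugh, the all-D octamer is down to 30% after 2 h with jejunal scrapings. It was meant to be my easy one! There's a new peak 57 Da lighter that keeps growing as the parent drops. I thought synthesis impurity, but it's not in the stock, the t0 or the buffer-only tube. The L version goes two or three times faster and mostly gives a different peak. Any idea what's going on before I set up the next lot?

Does it have a free terminal glycine? Losing 57 Da fits one glycine residue, and since glycine is achiral, it can leave a weak spot despite the neighbouring D-residues. My bet is that a peptidase in the scrapings is trimming it off, which would explain why it lasts only two or three times as long as the L version. Your controls argue against an impurity or breakdown in buffer, and the L version probably gets cut faster elsewhere, hence its different peak.

Not every glycine-ended D-peptide is trimmed this way, so before making more, I'd check:

1. Run MS/MS on the parent and product. Look for a loss of 57.021 Da, and use the b and y ions to locate it. If both ends are glycine, look for a loss of 114.043 Da too. If neither is, recheck the charge state and assignment before redesigning.
2. Compare fresh and boiled scrapings at 0, 30, 60 and 120 minutes. Include fresh tubes with 100 µM bestatin for aminopeptidases or 1 mM 1,10-phenanthroline for metallopeptidases generally. If only boiling protects it, try a broad inhibitor cocktail.
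3. Protect each affected end in a small batch, by acetylating the N-terminus or amidating the C-terminus. If that fails or costs activity, replace the glycine with D-alanine.

Order the shortened heptamer too. As a standard, it will show whether clipping explains the whole 70% loss or some parent is sticking to the scrapings. Test its activity as well, because if it's active and stable, it could be your easy one after all.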